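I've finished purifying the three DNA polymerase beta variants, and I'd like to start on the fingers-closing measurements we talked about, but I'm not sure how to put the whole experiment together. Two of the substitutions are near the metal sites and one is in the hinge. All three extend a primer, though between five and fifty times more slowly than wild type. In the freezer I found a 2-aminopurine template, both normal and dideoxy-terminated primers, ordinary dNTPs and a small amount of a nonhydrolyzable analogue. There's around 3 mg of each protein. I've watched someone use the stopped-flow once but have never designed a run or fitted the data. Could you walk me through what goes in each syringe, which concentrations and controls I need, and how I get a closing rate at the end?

Use the dideoxy primer, which allows closing without chemistry, and start with wild type. Concentrations are after mixing.

1. Put 50 mM Tris (pH 7.7), 50 mM KCl and 10 mM MgCl2 in both syringes at 20 °C.
2. Mix 1 µM enzyme plus 0.3 µM annealed DNA against correct dNTP (eight concentrations, 1 to 500 µM).
3. Excite at 310 nm, collect above 350 nm, and average six shots.
4. Run buffer, wrong-dNTP and enzyme-free controls.
5. Fit exponentials, then fit kobs = kopen + kclose[dNTP]/(Kd + [dNTP]). The closing rate is plateau minus intercept.
6. Confirm using normal primer and saturating analogue, since 2-aminopurine reports closing indirectly.

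Vary magnesium for the metal-site variants, which may close normally despite slow chemistry. If traces are too fast, cool to 10 °C.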